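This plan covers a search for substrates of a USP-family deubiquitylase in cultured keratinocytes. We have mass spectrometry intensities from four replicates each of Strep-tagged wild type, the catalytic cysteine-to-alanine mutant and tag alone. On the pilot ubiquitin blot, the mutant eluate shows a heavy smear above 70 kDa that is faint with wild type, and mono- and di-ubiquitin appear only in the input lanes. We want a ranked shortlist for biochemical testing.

Candidates will be selected by enrichment in mutant over wild type. That criterion fails when an alanine mutant holds free ubiquitin, which is thought to keep substrates out of the active site. The warning is strong mono- or di-ubiquitin in the mutant eluate. Our blot detected both species in the input, yet the mutant recovered neither and collected large conjugates instead. It behaves as a working trap, so the standard analysis applies.

1. We will remove contaminants and decoy matches, log2-transform the intensities and check that replicates agree.

2. We will define specific binders as proteins enriched at least twofold in mutant over tag alone at a 5% false discovery rate.

3. Within each enzyme pulldown, we will subtract the log2 bait intensity from each protein's log2 intensity, so that unequal bait recovery cannot pass for trapping.

4. We will calculate the mean normalised mutant value minus the mean normalised wild-type value. Binders with a difference of at least 1, at a 5% false discovery rate, will form the shortlist and be ranked by that difference. Binders consistently detected with the mutant and never with wild type will join them without a numerical ratio.

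5. We will confirm the leading interactions by reciprocal and endogenous immunoprecipitation, adding ethidium bromide for DNA-binding proteins to test for bridging by DNA.

6. We will purify each confirmed partner from cells in which it is ubiquitylated and wash it with 1 M NaCl to strip associated proteins. We will then incubate it with recombinant wild-type enzyme or tag alone and blot for ubiquitin.

A protein that loses ubiquitin only with the enzyme will be reported as an in vitro substrate. The other confirmed partners will be reported as interactors, since capture by a trap does not by itself demonstrate catalysis.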